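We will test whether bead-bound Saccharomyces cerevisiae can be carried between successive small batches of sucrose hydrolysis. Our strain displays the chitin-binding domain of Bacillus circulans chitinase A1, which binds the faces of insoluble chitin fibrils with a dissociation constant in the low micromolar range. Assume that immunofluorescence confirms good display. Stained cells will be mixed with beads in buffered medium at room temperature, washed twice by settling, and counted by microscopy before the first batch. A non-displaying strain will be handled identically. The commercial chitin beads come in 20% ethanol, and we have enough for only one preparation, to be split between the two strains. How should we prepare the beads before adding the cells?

The beads arrive in ethanol, and their usual preparation is simply to wash and equilibrate them. That routine serves soluble tagged proteins, which diffuse into pores and reach chitin throughout a bead. Your binding domain is attached to a cell several micrometers wide, so essentially only the outside counts, and the advertised protein capacity says little about cell loading.

Does that mean the surface needs opening up? These beads are made of chitin, so their exterior should already offer binding sites. Grinding might add area, but would create fragments that settle slowly, blurring the separation from free yeast. Acid treatment could alter the ordered fibril faces the domain recognizes, and harsh alkali could remove acetyl groups. Nothing here justifies risking your only supply on those treatments.

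Micromolar affinity might seem too weak to survive washing. However, a well-displaying cell can make many contacts at once, and when one releases, its neighbors hold it close enough to rebind. I therefore expect attachment to withstand gentle settling washes. Chitin in yeast bud scars could occupy some domains, but it is localized and unlikely to exhaust them.

Nonspecific sticking is measured by your non-displaying strain, so a blocking coat is unnecessary. That leaves the ethanol, which could stress cells but is easily diluted away. There is no reason to evaporate it, and drying could collapse the beads.

I would gently resuspend the whole supply and wash it by settling, three times with ten bed volumes of the buffered binding medium, allowing several minutes for each exchange. Then make one even slurry and divide it equally with a wide-bore tip, leaving the beads intact and wet. Confirm that the two settled bed volumes match before adding cells. I am fairly confident this preparation is sufficient, although retention across batches remains for your experiment to establish.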